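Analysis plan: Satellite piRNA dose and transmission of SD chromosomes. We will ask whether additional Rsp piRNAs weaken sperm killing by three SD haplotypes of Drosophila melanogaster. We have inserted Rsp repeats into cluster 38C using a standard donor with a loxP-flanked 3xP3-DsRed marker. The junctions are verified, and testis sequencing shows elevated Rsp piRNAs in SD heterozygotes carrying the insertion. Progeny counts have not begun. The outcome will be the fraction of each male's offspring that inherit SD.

**Primary allele.** Inference will rest on the insertion after DsRed has been removed. A strong promoter within a cluster can conceal a biological effect despite verified overexpression, so scoring only the existing line risks a false negative at any sample size. This concern derives from a single construct and its mechanism is untested, so we will check it directly.

1. We will cross to a Cre source, recover DsRed-negative chromosomes, and remove Cre by crossing. PCR must show that the marker is absent and Rsp is retained.

2. Parental, marked and marker-free chromosomes will be compared in a matched background, with testis small RNAs sequenced from every scored genotype. We will also quantify the rest of 38C, since insertion may depress its output. A marker-free empty insertion will control for this.

3. We will score at least ten males per genotype. Each male's viability-corrected transmission will be D/(D + wN), where D and N are his SD and non-SD offspring. The factor w is the ratio of SD to non-SD offspring from heterozygous mothers, in which sperm killing does not operate.

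4. We will try to raise RNAs from the native Rsp locus through Kipferl knockout. This arm will qualify as corroboration only if replicated sequencing shows increased Rsp small RNAs in testes of the very genotype scored for drive. Neither ovarian piRNAs nor transcript RT-qPCR establishes that. Because other repeats also respond, this arm cannot stand alone.

5. Each haplotype will be analysed separately and checked for Rsp piRNA depletion against a non-driving control with matched repeat copy number. A driver that does not deplete the RNAs may be indifferent to extra ones.

**Decision rules.** If drive weakens only after excision and the validated native-locus arm agrees, we will conclude that the marker probably masked the effect. If the marker-free allele raises the RNAs without altering drive, we will report no effect at that dose for that haplotype.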